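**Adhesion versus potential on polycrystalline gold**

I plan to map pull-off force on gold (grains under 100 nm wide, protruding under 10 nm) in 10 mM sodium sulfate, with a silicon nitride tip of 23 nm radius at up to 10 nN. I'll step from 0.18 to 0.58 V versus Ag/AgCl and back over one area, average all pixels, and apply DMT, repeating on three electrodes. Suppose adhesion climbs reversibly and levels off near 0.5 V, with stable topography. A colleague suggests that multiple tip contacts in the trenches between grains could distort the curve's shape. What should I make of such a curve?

Picture a sulfate ion near your gold. When you step the potential, it and the surrounding water rearrange within roughly milliseconds to seconds, far faster than you collect a map. As the gold becomes more positive, the ion spends more time at the surface. The tip briefly disturbs it, but the layer recovers between contacts, and stepping back releases it. What you measure is therefore essentially the settled interface at each potential.

An ion in a trench experiences the same applied potential. The screening length here is about 2 nm, small compared with these broad, shallow valleys, so its surroundings resemble those on a grain top. Your colleague is right that the tip may touch two walls and pull off with up to roughly twice the force. However, that geometry is the same at every potential. If a fifth of the pixels had doubled adhesion, the mean would be 20% higher throughout and the shape would be unchanged. To create a plateau, trenches would need both a large share of the signal and a different voltage response, or a contact geometry that changes with potential. Shallow relief and stable topography make either unlikely.

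A gold atom waiting through the highest steps might acquire some adsorbed hydroxide, but 0.58 V is below substantial oxide formation in near-neutral sulfate. Accumulating oxide or contamination would also tend to leave a lag or offset on the return, which your reversible curve argues against.

I would take the curve as a real, reversible dependence of adhesion on potential that saturates near 0.5 V, consistent with changes in interfacial charge and adsorption, though it does not identify the mechanism. Averaging all pixels is reasonable, provided you report the DMT values as effective works of adhesion, since roughness affects their scale. Replotting only the grain tops from your existing maps should show your colleague the same normalised shape.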